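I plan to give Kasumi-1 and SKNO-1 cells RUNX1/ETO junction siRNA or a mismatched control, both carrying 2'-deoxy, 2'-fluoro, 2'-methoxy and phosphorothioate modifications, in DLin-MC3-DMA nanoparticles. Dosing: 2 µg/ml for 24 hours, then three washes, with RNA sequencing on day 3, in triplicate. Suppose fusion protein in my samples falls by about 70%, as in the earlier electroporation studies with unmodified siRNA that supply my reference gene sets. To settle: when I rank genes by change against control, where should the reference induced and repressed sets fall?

Let's start with what sequencing measures: the relative abundance of each transcript in junction-siRNA cells against mismatch cells. Those transcripts respond to how much RUNX1/ETO remains on chromatin, and we have stipulated about the same 70% loss as in the reference experiments. Day 3 allows time for direct targets and early differentiation genes to move, and washing doesn't remove siRNA already inside the cells.

What else could produce or hide that pattern? The nanoparticles could shift lipid metabolism and stress genes, and phosphorothioate or fluorinated oligos can bind cellular proteins. But both arms receive the same carrier, chemistry and dose, so these effects largely subtract out. To overturn our prediction, they would have to block or reverse a broad transcriptional programme despite successful depletion, which is unlikely. The modifications could also alter potency, but our protein measurement already accounts for that. Sequence-specific off-target effects won't cancel so neatly, though they should move scattered genes with little relation to either reference set.

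Now suppose there were no fusion-dependent response at all. We would see both sets spread through the ranking, with no reason for them to separate in the expected directions in both lines.

So we should expect the reference signature to reproduce in Kasumi-1 and SKNO-1. Ranking from most increased to most decreased, genes induced by the earlier knockdown, including myeloid differentiation genes, should cluster at the top with positive enrichment. Genes repressed by knockdown, including proliferation and self-renewal genes, should cluster at the bottom with negative enrichment. If the sets are named for what the fusion itself does, we swap the labels.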